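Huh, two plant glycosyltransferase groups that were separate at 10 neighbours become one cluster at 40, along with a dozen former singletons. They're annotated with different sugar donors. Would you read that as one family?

Not on that evidence alone. I'd provisionally read them as two related subfamilies. Going to 40 neighbours admits weaker links, and if either group has fewer than about 40 members, its sequences have to look outside it to fill their lists. They could still share a broad family: CAZy GT1, for example, includes enzymes using UDP-glucose, UDP-rhamnose and UDP-glucuronic acid, and a few substitutions can change donor preference.

The quickest check is to remove the dozen former singletons and recluster at 40. If the groups separate, those sequences were bridging them, so inspect them for fusions, fragments or bad gene models. Sound, full-length ones may be real intermediates. If the merger survives, look at the direct links between the groups. Many hits covering 70 to 80% or more of both proteins support a common family, while a few short matches suggest only a shared motif or domain. Runs at 15, 20 and 30 will show how early they join.

Check where the donor annotations came from, too. Most are transferred by similarity, so the difference only carries weight if each group contains biochemically characterised enzymes. Run dbCAN or Pfam on both, and if they fall in different GT families, keep them separate.

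If they share a family, align the catalytic domains with MAFFT, including the singletons, characterised references and neighbouring groups, and build an IQ-TREE tree with 1,000 ultrafast bootstraps. Two well-supported sister clades with different donors justify one family with two subfamilies. Intermingled groups favour a single family in which the donor has switched or been misannotated. For plant UGTs, the naming convention is roughly 40% identity for a family and 60% for a subfamily, and the PSPG box is worth comparing because it contacts the donor.

Meanwhile, keep both sets of cluster labels and leave the singletons' donors unassigned. If specificity matters to your conclusions, assay a couple from each group against both donors.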